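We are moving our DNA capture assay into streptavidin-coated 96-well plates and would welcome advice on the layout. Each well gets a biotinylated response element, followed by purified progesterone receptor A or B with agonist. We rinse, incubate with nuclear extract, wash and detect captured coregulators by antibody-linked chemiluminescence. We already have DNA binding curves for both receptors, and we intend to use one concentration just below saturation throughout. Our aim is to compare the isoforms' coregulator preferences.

Spend the first plate finding a separate working concentration for each isoform. Coactivator capture can already be declining at a dose that leaves DNA sites free, and rinsing before the extract goes in does not guarantee protection. Even matching binding curves can conceal recruitment optima several-fold apart.

1. Lock the DNA coating, extract, volume, timing and washes.
2. Make a broad twofold series of each receptor with agonist, including wells without receptor, and complete every assay step.
3. In parallel wells, detect an established coactivator of both forms, a second known coactivator and retained receptor through a common epitope.
4. Adopt each form's lowest concentration giving almost full benchmark capture above the blank, provided the second coactivator also performs well. Extend any curve that peaks at an end.
5. Compare candidates in three independent runs, reporting absolute signal and (signal − blank) / retained receptor.

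Confirm apparent preferences at flanking concentrations and in cells. It is uncertain whether your receptors will show a decline, so inspect the curves, and repeat them whenever the template or extract changes.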